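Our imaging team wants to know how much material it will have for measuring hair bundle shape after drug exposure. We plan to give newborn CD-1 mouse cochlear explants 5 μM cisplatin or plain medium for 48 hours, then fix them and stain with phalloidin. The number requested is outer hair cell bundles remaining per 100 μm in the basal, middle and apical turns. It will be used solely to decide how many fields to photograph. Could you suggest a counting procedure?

The detail that matters is that your team is asking for bundles, the very structures that phalloidin shows. An ordinary surface count answers that directly.

Trouble arises when a bundle is taken to stand for a whole cell. In newborn CD-1 explants given your cisplatin exposure, somewhat fewer than one in ten outer hair cells have a bundle without a detectable body, so bundle counts overstate intact cells. A close survival comparison would call for a body stain too. For your purpose, such a bundle is still on the surface and can still be photographed, whatever became of the cell below it.

Fix and permeabilize the explants, and stain with TRITC phalloidin at 1:1000. Mark 100 μm stretches at matched positions in each turn, and count the bundles in the three outer rows by the same rule in both groups. Average by turn and treatment. Divide the number of bundles the team wants by the expected number per field, and round up.

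Go ahead with phalloidin alone, and label the figures as bundles per 100 μm.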